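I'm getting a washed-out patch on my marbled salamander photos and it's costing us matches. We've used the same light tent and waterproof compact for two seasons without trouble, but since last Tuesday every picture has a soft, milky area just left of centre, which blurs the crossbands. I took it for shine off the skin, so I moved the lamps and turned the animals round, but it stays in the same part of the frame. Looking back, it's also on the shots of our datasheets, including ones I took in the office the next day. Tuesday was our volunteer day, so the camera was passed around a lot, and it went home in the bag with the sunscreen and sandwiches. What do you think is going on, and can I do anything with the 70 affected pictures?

You almost certainly have a smear on the lens window, probably a sunscreen fingerprint. A patch that stays put in the frame, even in the office, belongs to the camera, and grease gives just that milky blur.

Tilt the lens under a torch to check, then work through these:

- If there's a greasy film, close the seals and rinse off any grit. Dry it, then wipe with lens cleaner on a clean microfibre cloth, as the manual allows. Sunscreen may take several passes.
- If there's mist behind the glass, leave the camera in a sealed box with silica gel for two days, with the battery out and doors open. Have the seals checked if it returns.
- If a dull mark survives cleaning, the coating may be damaged, and the window or camera will need replacing.

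Photograph a printed page in the tent afterwards. Crisp, evenly black text across the frame means you're back in business.

Many of the 70 pictures should still be usable, although editing can't restore detail that has been blurred away. First look for duplicate frames, especially where you turned the animal round, as different bands will be clear in each. Otherwise, work on copies, crop or mask out the patch and match on the remaining bands. Where the pattern is merely faint, a local dehaze or contrast adjustment can help you compare by eye. Avoid AI restoration, which can invent markings.

Check more candidates than usual, and record any unmatched animal with too little visible pattern as unresolved, so it doesn't become a false new individual. Flag the whole batch and replace the reference pictures as animals are recaptured.

A lens check and test shot at the start of each session will catch this next time. Ask volunteers to wash off sunscreen too, for the salamanders' sake as well as the camera's.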